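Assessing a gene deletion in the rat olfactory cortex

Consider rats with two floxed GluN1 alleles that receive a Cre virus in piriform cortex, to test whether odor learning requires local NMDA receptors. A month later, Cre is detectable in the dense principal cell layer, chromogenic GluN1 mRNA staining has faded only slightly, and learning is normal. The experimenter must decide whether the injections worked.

Most people would measure stain intensity and declare failure. Yet nonlinear staining can conceal many deleted cells, perhaps half, while their neighbors sustain learning. The fraction must be measured in each preparation.

Record spontaneous currents near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers. Positive neurons retain slow events in 20 µM NBQX and lose them in 50 µM D-AP5. Negative neurons show only fast events, which NBQX abolishes. Report the negative fraction across several rats, confirming that essentially all control neurons are positive.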